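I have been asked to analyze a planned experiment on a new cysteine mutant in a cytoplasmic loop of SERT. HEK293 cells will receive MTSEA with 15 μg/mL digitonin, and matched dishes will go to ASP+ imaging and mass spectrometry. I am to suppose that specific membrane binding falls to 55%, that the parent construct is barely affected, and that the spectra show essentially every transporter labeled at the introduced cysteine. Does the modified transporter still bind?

Half the binding left at a modest digitonin dose makes me think about access. With Cys277 of rat SERT in HeLa cells, 10–15 μg/mL leaves modification incomplete, so about half the binding survives even though fully modified transporter does not bind. If I had only the images, I would want curves at two higher detergent doses before saying anything.

But I also have the mass spectrometry, from dishes treated the same way. Essentially every transporter carries the label at this cysteine. There is no unmodified population large enough to supply 55% of the binding, and more digitonin could not add appreciably to the labeling. The question a detergent titration would address is already answered, so I can keep 15 μg/mL and do the ordinary analysis.

First, I will outline the membranes and leave intracellular fluorescence out, using the same imaging settings for every dish.

Second, I will subtract the background measured with 10 μM fluoxetine, so that what remains is specific binding.

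Third, I will divide the specific signal in treated cells by that in MTSEA-free cells given the same digitonin. That keeps any loss caused by the detergent out of my estimate. The fraction remaining is (treated − background)/(untreated − background).

Fourth, I will do the same calculation for the parent. If it is barely affected, as I am to suppose, the reduction can be assigned to the introduced cysteine.

Fifth, I will average across independent transfections and present the binding fraction beside the labeling result, since the interpretation rests on the two together. I will also state the ASP+ concentration, because the fraction applies to that concentration.

On these readings, my answer is yes. The remaining specific binding comes from modified transporter, and I will report that labeling this position reduces ASP+ binding by about 45% without abolishing it.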